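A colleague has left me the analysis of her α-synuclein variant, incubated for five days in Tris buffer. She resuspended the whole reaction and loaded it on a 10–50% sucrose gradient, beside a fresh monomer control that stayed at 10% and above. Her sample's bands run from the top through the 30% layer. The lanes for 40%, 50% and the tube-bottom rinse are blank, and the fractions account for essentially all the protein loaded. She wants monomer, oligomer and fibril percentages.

Before I add up bands, I should ask whether any fraction could belong to two classes. That happens when synuclein reaches the heavy sucrose, where dense oligomers and fibrils can lie together. Such a sample needs its fibrils pelleted in plain buffer before the soluble part goes on a gradient.

Her sample left nothing in the heavy sucrose or under it. She loaded the whole reaction and recovered it, so I have no reason to think that aggregates were discarded. The gradient she has already run answers the question.

I will multiply each fraction's concentration by its volume and sum those amounts. Monomer percentage is 100 times the amount in the control's zone divided by that sum. The remainder, in 20–30% sucrose, is light oligomer. I will enter fibrils as not detected.

My note to her will say that these classes are defined by sedimentation, so very small oligomers, or ones that fall apart during the run, may be included in the monomer figure. I can finish this from her gel scans today.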